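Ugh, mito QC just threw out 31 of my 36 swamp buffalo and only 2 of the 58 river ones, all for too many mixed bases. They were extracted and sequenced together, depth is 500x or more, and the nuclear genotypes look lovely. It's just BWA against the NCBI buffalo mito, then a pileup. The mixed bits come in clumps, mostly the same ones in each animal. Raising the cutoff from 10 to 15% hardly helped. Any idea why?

My best bet is reference mismatch. Your reference is probably a river buffalo, and swamp mitochondria differ by a couple of percent overall, more in the control region. Where differences cluster, real reads can be clipped or lost, so nuclear copies (NUMTs) forced onto a mito-only reference may make up more of the pileup. That would give shared clumps in just one group, even at 500x and a 15% cutoff.

Check the accession, then map three animals of each type to complete swamp and river mitogenomes separately, with identical settings. Use BWA-MEM, since aln tolerates fewer mismatches, with mapping quality above 30 and base quality at least 20. If each type looks worse on the other's reference, that's reference bias. Rerun everyone at your original 10% cutoff against the matching type plus the nuclear assembly, with its existing mito removed. Check the two river failures as well, as they may have swamp maternal ancestry.

If clumps remain, open them in IGV. Depth dips and clipping suggest lingering mismatch, so assemble that animal with GetOrganelle and map to its own sequence. Minor alleles travelling together on the same reads suggest NUMTs, especially if their mates map to chromosomes, and a swamp nuclear assembly should help. Depth spikes in the control region suggest collapsed repeats.

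Mask any stubborn stretches in both groups and rerun QC. I wouldn't discard or re-extract any animals yet.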